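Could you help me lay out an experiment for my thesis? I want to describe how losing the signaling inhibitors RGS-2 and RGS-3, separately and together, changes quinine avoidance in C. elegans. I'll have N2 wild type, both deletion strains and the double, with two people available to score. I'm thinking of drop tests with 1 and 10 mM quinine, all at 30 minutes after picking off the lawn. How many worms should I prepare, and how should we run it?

Keep both doses, but test at 10, 30, 45 and 60 minutes off food. Adding those waits matters more than adding worms at your one time point.

Each of your single mutants avoids 10 mM quinine poorly at 10 minutes. By 30, that response is normal and the response to 1 mM exceeds wild type. The double is slower, taking about 45 minutes to become equally hypersensitive and about an hour to avoid 10 mM normally. Your design would miss the singles' early defect and catch the double partway, so its dilute-dose result could pass for suppression.

Here is how to run it:

1. Raise well-fed young adults of all four strains under the same conditions.
2. Allow at least 40 animals for every combination of strain, dose and wait, divided across three days. With 32 combinations, that is at least 1,280 worms, four times what your design would need. Prepare extras for buffer-only controls.
3. Transfer small groups to food-free plates and write down each transfer time. Stagger them so that scoring stays on schedule.
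4. Include N2 at every dose and wait, and have both scorers handle every strain.
5. Set a drop just ahead of a worm crawling forward. Record whether it reverses within four seconds of touching the liquid, and use each worm only once.
6. Plot the fraction reversing against minutes off food, with one panel per dose, and compare each mutant with N2 at the same wait.

When you write this up, keep the delay separate from its explanation. Excess signaling might block sensory neuron output at first and take longer to subside without either inhibitor, although the double's genetic background could also account for its lag. The design is the same either way, so prepare worms for all four waits and describe each phenotype by dose and time.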